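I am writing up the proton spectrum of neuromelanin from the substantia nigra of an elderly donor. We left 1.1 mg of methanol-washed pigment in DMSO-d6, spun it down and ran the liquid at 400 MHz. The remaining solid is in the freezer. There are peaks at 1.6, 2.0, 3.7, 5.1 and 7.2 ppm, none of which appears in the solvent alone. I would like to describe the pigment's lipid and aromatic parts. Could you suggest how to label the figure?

Labeling everything absent from the solvent as pigment overlooks compounds carried loosely by the solid. With roughly 5% dissolving, these traces loom large.

Thaw your pellet and give it two or three further extractions, each with 0.7 mL of fresh DMSO-d6 and 48 hours of very slow stirring. Sonication is unnecessary. Collect matching water-suppressed spectra of the clear supernatants, allowing around 8,000 scans apiece, and add a DOSY diffusion measurement.

Label only lasting peaks that diffuse no faster than dolichol's 5.1 ppm resonance. Your 3.7 and 7.2 ppm signals should fade, so call neither melanin.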